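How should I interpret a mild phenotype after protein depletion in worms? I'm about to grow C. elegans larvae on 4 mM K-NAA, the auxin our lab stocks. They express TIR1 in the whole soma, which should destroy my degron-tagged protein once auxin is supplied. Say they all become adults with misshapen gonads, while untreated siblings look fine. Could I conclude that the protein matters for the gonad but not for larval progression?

No, you would need to run IAA, the natural auxin, alongside it. Your imagined outcome is exactly what NHR-25 depletion gives in larvae with soma-wide TIR1. On 4 mM K-NAA none arrest, and the adults have abnormal gonads. On 4 mM IAA most arrest as larvae. A real gonad defect therefore doesn't show that you have seen the full phenotype. I can't tell you whether your target will split that way, but if it does, the second half of your conclusion would be wrong.

Use a single batch of synchronized first-stage larvae for both auxins at 4 mM, plus plain plates and an ethanol control. IAA added from a 400 mM ethanol stock calls for 1% ethanol in that control. Grow the parental strain with only TIR1 under all four conditions to rule out drug toxicity. Score 100 or more animals apiece through day four for arrest, stage and gonad appearance.

Keep K-NAA in the design, since it is sometimes the harsher one: in this system it kills some NHR-23-depleted larvae that IAA would only arrest.

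With matching defects and healthy controls, use either auxin for that strain and trait. With differing defects, rerun on fresh plates and describe each by its auxin.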